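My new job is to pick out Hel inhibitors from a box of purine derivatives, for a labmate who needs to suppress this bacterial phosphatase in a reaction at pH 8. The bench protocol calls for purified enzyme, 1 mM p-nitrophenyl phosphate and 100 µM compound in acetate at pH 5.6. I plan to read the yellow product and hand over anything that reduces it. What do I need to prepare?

The protocol runs at pH 5.6, but the inhibitor has to work at pH 8. On Hel, cAMP is an activator at the first and an inhibitor at the second, so an acetate plate cannot tell me what to discard.

I need both buffers, each with its own ligand-free control and enzyme-free blank. I'll quench timed samples in NaOH, read at 405 nm, and express blank-corrected linear rates as fractions of the matching control. Repeatable inhibition at either pH earns a place on my list, and I'll hand over those that hold up in my labmate's actual buffer.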